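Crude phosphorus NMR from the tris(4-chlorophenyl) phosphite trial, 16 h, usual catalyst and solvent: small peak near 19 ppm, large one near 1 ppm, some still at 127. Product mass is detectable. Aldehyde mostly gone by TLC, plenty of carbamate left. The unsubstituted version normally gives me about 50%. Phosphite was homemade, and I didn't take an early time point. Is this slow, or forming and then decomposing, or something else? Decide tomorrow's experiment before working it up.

My best bet is something else: the phosphite is hydrolysing while the aldehyde goes into side reactions. The peak at 1 ppm fits the diaryl H-phosphonate, 127 is unreacted phosphite and 19 is probably product. With the aldehyde mostly gone, waiting longer is unlikely to help.

Before workup, I'll run a proton-coupled phosphorus spectrum of the crude. A doublet of roughly 700 to 750 Hz at 1 ppm would confirm the H-phosphonate. I'll also check the phosphite stock in dry solvent, which should help separate these possibilities:

- The phosphite may have been bad already. If the stock shows the 1 ppm peak, or chlorophosphite near 157 ppm, I'll purify or remake it. Residual HCl would promote both hydrolysis and aldehyde self-condensation.
- It may be hydrolysing in the flask. The condensation itself releases water, and this phosphite is less nucleophilic than triphenyl phosphite, so hydrolysis could outrun addition. Clean stock would point here, and call for drier conditions or a different catalyst and solvent, since those that suit triphenyl phosphite don't always suit substituted ones.
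- Product may be forming and then decomposing. This is less likely, since ester cleavage should give a monoester in the phosphonate region, rather than a peak at 1 ppm. I'll look for its mass in negative mode.

Tomorrow I'll run two 0.5 mmol reactions side by side, one with NMR-checked chlorophenyl phosphite and one with triphenyl phosphite as the control. If the stock is clean, I'll add small chlorophenyl trials with copper(II) triflate in THF and boron trifluoride etherate in acetonitrile, as the best pairing is hard to predict. All get fresh aldehyde, dry solvent and nitrogen. I'll sample at 1, 3, 6 and 24 h against a triphenyl phosphate capillary standard.

If the product rises and falls, I'll stop at its maximum. If it climbs steadily with aldehyde remaining, I'll warm gently. If H-phosphonate dominates again, I'll precondense the aldehyde and carbamate with a drying agent, then add 1.5 equivalents of phosphite. If the control fails too, I'll suspect the aldehyde or catalyst.

Today's batch gets a quick, cold, neutral workup for a reference sample, avoiding methanol because these esters transesterify more readily.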